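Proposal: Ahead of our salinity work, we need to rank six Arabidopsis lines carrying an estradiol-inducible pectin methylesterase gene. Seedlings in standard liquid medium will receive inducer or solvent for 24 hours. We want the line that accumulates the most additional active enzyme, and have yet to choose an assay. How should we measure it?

Review: Any extract assay would read the enzyme outside the treated plant, and so lose effects that rely on local conditions. Salt is such a case, as it probably stimulates existing pectin methylesterase and leaves extracts looking alike. Your inducer, however, works by causing more enzyme to be made. Those extra molecules remain in the extract after the estradiol is gone.

The ordinary comparison is therefore suitable. Prepare three independent extracts per line and treatment, and load 5 µg protein in equal volumes on identical pectin plates. Incubate overnight at 37°C, stain with ruthenium red, and rank the lines by their gain over solvent controls.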